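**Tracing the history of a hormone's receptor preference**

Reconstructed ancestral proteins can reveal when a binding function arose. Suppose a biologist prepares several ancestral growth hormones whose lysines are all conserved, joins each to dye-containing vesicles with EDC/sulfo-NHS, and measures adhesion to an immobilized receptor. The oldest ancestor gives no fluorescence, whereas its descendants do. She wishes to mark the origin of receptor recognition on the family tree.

That inference requires every ancestor to be displayed comparably, and conserved lysines do not guarantee this. A few replacements elsewhere can extinguish the signal of a competent hormone, probably by lowering coupling yield or turning its binding face toward the membrane. An apparent evolutionary gain may therefore originate in the coupling tube. Evidence for this effect is narrow, and its mechanism is unproven.

The remedy is to tether every protein at the same point. Each receives a terminal Avi-tag distant from the receptor interface and is biotinylated with BirA. Once free biotin is removed and a gel shift confirms nearly complete labeling, each is mixed with an aliquot of a single neutravidin vesicle preparation. Titration begins near 1–4 nM protein with 1 µM total lipid. Because excess protein can depress the signal, ancestors are compared at matched molar loading at or below the peak, alongside wells containing only blocker.

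An ancestor that now binds overturns the proposed origin. One that remains silent supports it, and SPR on the uncoupled hormone provides an independent check.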